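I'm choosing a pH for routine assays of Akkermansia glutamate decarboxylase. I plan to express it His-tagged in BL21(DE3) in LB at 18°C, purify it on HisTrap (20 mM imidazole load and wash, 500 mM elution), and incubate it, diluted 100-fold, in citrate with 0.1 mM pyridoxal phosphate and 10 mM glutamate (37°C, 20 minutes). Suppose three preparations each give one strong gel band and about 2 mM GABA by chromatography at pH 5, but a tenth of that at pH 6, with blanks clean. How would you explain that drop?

The assay produces 2 mM GABA in 20 minutes at pH 5, or 0.1 µmol per minute per mL. Allowing for dilution, the enzyme stock contains about 10 units per mL. Only a fifth of the glutamate is consumed, so the comparison reasonably approximates one between rates.

One alternative source of this activity is the host. E. coli GadA and GadB also favour acid, use pyridoxal phosphate and run at about the same size on a gel, and enzyme-free blanks would not reveal them. However, at roughly 100 units per mg, they would have to be present at about 0.1 mg/mL to explain the result. That would be several percent to a tenth of a typical eluate containing 1 to a few mg/mL. Untagged Gad is not expected to bind nickel well through a 20 mM imidazole load and wash, so trace carryover is plausible, but that much in three preparations is unlikely.

The reaction also consumes protons, and the eluate adds about 5 mM imidazole. Both raise the pH, but citrate at a usual 50 to 100 mM would limit the shift to roughly a tenth or two of a unit. That could slightly alter the ratio on a steep curve, but could not create a tenfold difference.

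The drop is therefore best explained by the recombinant enzyme's own pH dependence. Bacterial glutamate decarboxylases typically work best around pH 4 to 5.5 and lose activity steeply towards neutrality, as active-site groups and the substrate's side chain lose protons needed for productive binding and catalysis. Many also adopt an inactive conformation, although these data do not distinguish the mechanisms. This behaviour fits a role in acid resistance. Citrate at pH 5 is a sound routine choice, with measurements at pH 4.5 and 5.5 needed only if the exact optimum matters.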